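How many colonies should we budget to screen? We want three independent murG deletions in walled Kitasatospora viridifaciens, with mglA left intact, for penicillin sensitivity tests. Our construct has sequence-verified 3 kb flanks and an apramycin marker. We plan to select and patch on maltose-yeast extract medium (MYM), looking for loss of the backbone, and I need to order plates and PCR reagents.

Short homology arms often make such screens laborious, but 3 kb is ample.

Your calculation does assume that the wanted cells survive on the screening plates. Some wall mutants can't be isolated on a medium that they tolerate well later, and then a bigger screen mostly buys more of the wrong colonies. Yours is such a case. On MYM you could patch hundreds, find no deletion, and wrongly decide that murG is indispensable despite MglA.

Spend the budget on high-sucrose LPMA, where this deletion can be recovered, though no one knows why. There is no established frequency, so I can't give you a colony count. Set up at least three separate matings and screen in batches. Order enough LPMA, with 20% sucrose and 5% horse serum, for selection, restreaking and patching, since murG is lost only at the second crossover. Confirm its absence by sensitive PCR, then switch promptly to MYM for the penicillin tests.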